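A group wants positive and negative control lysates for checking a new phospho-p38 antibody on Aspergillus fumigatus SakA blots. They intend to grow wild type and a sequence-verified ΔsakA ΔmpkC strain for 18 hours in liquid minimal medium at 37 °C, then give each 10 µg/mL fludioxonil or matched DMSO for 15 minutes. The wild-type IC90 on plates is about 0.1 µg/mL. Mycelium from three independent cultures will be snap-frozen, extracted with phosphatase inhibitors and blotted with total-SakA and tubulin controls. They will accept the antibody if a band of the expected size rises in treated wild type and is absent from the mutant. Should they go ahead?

Phospho-p38 antibodies are raised against the doubly phosphorylated TGY activation loop of the mammalian kinase. Their use in fungi depends on conservation of that loop, and SakA retains it. Whether this particular antibody recognises it is exactly what the experiment will test.

Will the positive control really be positive? Fludioxonil acts through a group III hybrid histidine kinase to activate the HOG pathway, and A. fumigatus has that machinery. The wild type's sensitivity on plates is good evidence that it works in this strain. An inhibitory concentration measured on agar need not transfer to eighteen-hour mycelium, which has more biomass and may form pellets, but a hundredfold excess leaves a generous margin.

Could that dose be too harsh? It might be in a growth or transcription experiment. Here the aim is simply abundant phosphorylated protein, and fifteen minutes suits a rapid kinase response while leaving little time for extensive lysis. Missing the exact peak would not matter, so a dose series or time course would add little.

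The negative control could have been spoiled by MpkC, a close paralogue with the same motif and a similar size. Deleting both genes removes that problem. It also means that MpkC might contribute to the wild-type band, but this is a limit on attributing every part of the signal, and it does not undermine the lysates as controls for recognition of this phosphorylated loop. Cross-reaction with other MAP kinases would remain visible in the mutant.

Harvesting can itself activate SakA, but the DMSO cultures undergo the same handling, so a rise above them is attributable to the drug. Snap-freezing and phosphatase inhibitors preserve that difference. Total SakA distinguishes increased phosphorylation from increased protein, tubulin shows that an empty mutant lane was actually loaded, and three independent cultures guard against an odd preparation.

The acceptance rule thus demands both inducibility and genetic dependence, which an irrelevant band is very unlikely to satisfy. They should go ahead as planned.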